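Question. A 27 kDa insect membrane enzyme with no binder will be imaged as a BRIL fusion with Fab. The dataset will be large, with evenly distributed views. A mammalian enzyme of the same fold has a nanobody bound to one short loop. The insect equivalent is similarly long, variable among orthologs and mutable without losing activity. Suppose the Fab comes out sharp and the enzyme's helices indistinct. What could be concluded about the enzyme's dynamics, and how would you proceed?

Model answer. Preferred orientation is the usual suspect for a poor map, but the views here cover all directions. The significant feature is that one part of the particle sets the alignment while another is being judged. An average cannot readily distinguish an object that changes shape from a stiff object that rocks relative to the frame of reference, since both spread out the signal.

Here the Fab and BRIL supply the frame, and even junctions designed as unbroken helices can bend. The blur may well arise there. Calling the enzyme intrinsically mobile would risk reporting a property of the construct as biology, so no conclusion about its dynamics is justified.

The next experiment should change the attachment. Graft the mammalian enzyme's whole epitope-bearing segment onto the insect protein, joining where the backbones coincide, with helical register intact and no linkers. Also transfer nearby residues that brace the loop or contact the nanobody. Adapt the nanobody's framework for NabFab, a universal anti-nanobody Fab, and add the anti-Fab nanobody that stiffens its elbow.

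Such complexes can reveal side chains where BRIL does not, probably because they are more rigid. Evidence comes from a single carrier protein, so success with this fold is uncertain. Verify activity and four-component coelution, look for sharper enzyme helices, and use the coarse BRIL map to check that the overall conformation is preserved.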